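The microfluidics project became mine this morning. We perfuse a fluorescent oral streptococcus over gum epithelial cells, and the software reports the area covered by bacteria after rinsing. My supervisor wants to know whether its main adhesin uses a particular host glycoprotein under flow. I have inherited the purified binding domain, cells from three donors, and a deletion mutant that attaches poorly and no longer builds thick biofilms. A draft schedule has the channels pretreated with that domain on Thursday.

A quick run could declare the glycoprotein irrelevant when it is really the main foothold. The mutant's thin biofilms hint that this adhesin binds itself. If so, the domain could mask the glycoprotein while giving passing bacteria a new place to land, and coverage would barely move. Leaving zinc out would not ensure otherwise.

What I need most is a different adhesin that covers the same site and does not self-associate. Each donor then gets four channels, containing that protein, our domain, a related nonbinder or buffer. I will start the proteins at 6 µM for 40 minutes at room temperature, rinse, and perfuse at identical shear. The mutant will supply the background.

I will calculate 100 × treated mean coverage / buffer mean coverage per donor, and score the fraction of bacteria in clusters from coded images. Reduction by the substitute but not the nonbinder supports a shared ligand. Steady coverage with new clusters suggests bridging, whereas steady coverage without them calls for an activity check and titration. Bridging is only a proposed explanation, so I will also see whether a domain-coated, cell-free channel catches the parent and lets the mutant pass.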